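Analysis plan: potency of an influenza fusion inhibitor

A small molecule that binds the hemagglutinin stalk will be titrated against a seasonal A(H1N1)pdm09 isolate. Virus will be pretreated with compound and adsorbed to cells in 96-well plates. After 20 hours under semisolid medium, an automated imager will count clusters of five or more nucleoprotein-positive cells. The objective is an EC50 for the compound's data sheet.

Pretreatment alone could understate potency, because clusters develop after the inoculum is removed. At least one stalk antibody acts mainly during that later period against some influenza viruses. We will test whether this compound does too.

Triplicate dilution series will be run with and without matching compound in the overlay, each with vehicle controls and with viability checked in uninfected wells. We will report the ratio of the two EC50s. The data sheet will carry the continuous-exposure value, with its timing, described as inhibition of focus formation without attributing it solely to initial entry.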